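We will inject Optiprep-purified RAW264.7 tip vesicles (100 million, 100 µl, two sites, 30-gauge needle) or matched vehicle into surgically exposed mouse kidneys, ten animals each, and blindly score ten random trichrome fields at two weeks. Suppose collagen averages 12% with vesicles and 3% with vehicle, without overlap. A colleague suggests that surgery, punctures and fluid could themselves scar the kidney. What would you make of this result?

Let's follow the dose from the gradient to the slide. The vesicles could carry some iodixanol with them, which can stress renal tubules. However, a matched vehicle accounts for that medium, and residual amounts are an unlikely source of fourfold collagen two weeks later.

Next we inject 100 µl into an organ of roughly 150 to 200 µl. Some stays near the tracks, while some leaks out or enters blood and lymph, so the retained dose is uncertain. Pressure and punctures can certainly scar, as our colleague says, but both groups receive them. That scarring is already included in the vehicle's 3%. To explain the gap, the procedure would have to be consistently much harsher in the vesicle animals, and this tiny mass of vesicles hardly changes the fluid.

Finally, we sample the tissue. A field crossing a needle track could inflate one animal's score, but random, blinded fields would not plausibly put all ten treated animals above all ten controls.

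We should conclude that the vesicle preparation increases renal collagen by about nine percentage points, or fourfold, beyond the procedure itself. That supports a profibrotic effect in this injection model, although it does not establish whether the vesicles would scar an entirely uninjured kidney.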